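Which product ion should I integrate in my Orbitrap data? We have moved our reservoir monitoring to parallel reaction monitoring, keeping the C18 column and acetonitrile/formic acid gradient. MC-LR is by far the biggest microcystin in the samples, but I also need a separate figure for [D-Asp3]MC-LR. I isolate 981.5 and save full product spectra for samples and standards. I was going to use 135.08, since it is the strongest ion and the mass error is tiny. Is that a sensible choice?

Use 539.3 for quantitation and 375.2 as the qualifier. Where MC-LR dominates, it may be accompanied by dmAdda isomers, which are short of a methyl on the Adda backbone and can elute right under your target. Their precursor and their 135.08 fragment have exactly the same formulas as your analyte's, so no resolving power will separate them. Even a trace relative to MC-LR can add tens of percent to a minor analyte.

Your saved spectra should already hold what you need. Extract narrow windows around the accurate masses seen in your standard, and rebuild the calibration and quantitation limits on the weaker ions. Check that [Dha7]MC-LR, which shares 539.3 and runs at about the MC-LR position, is chromatographically resolved. Then look for 553.3, 361.2 and 585.3 rising together beneath your peak, which points to dmAdda isomers.

Nobody knows well how abundant these usually are, so compare calibrated results in your reservoir extracts. Expect 539.3 and 375.2 to agree. A higher value from 135.08 suggests extra isomers and should be labeled as their sum.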